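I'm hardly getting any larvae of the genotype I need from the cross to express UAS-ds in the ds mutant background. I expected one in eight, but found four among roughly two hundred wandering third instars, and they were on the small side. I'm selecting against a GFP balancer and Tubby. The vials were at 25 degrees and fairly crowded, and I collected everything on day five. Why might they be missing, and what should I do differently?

My best bet is that they're developmentally delayed and losing out in crowded vials. You expected about 25, and the few small ones suggest that the rest weren't wandering by day five.

Repeat with 12 to 24 hour lays and about 30 to 50 larvae per well-yeasted vial, and collect daily until day nine or ten. Better still, pick GFP-negative first instars from juice plates and rear them separately, which reduces competition and lets you count losses.

- If they turn up late, it was delay. Stage them by wandering and disc morphology rather than age.
- If they die even when uncrowded, Ds overexpression may be toxic, especially with a broad driver. Try 18 to 22 degrees, a more restricted driver, or Gal80ts to postpone expression.
- If ds mutants without expression are also scarce, suspect the alleles or a second lethal on the chromosome. Use two independently derived alleles, or one over a deficiency.

Run the mutant-only and driver plus UAS-ds crosses alongside to separate the last two. Also recheck the one in eight against the parental genotypes, and make sure that nothing in your desired class expresses GFP. Small, crowded larvae can be mistaken for Tubby, so compare with known Tubby larvae before discarding any.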